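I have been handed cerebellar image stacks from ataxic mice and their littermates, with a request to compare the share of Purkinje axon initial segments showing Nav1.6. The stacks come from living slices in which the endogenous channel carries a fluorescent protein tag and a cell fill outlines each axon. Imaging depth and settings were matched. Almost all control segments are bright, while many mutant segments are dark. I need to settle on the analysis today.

These images arise from light emitted by a tag on the channel itself. With immunostaining, paraformaldehyde or a weak antibody can hide Nav1.6 unevenly between genotypes, and I would want glyoxal fixation and a better antibody before believing a deficit. My slices were alive and involved neither fixative nor antibody, so that concern does not apply.

I will follow each filled axon, score it blind, and calculate 100 × positive segments / segments examined for each mouse. Then I will compare genotypes and report the difference in detectable tagged channel.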